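Remote loading is meant to draw a drug into vesicles by means of a chemical gradient. Heat might be expected to hurry it along. Yet surfactant vesicles called niosomes trap less doxorubicin when hot than at room temperature, probably because warming drains the gradient that pulls the drug in.

Crosslinking has a similar trap. The short linker 1,3-diaminopropane joins acetoacetate-bearing polymer chains, but a large excess gives a material that softens at a lower temperature. Linkers attached at one end probably curl into rings, wasting attachment sites. In both processes, extra force undermines something else that the finished product requires.

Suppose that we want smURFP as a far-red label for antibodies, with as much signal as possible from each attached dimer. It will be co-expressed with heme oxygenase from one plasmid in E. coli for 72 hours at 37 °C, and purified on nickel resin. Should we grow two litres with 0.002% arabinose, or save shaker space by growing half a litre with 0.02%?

The smaller culture relies on working each cell harder, which helps only while the rest of the process copes. Arabinose corresponds to the heat or the linker, and chains carrying biliverdin to the trapped drug or the crosslinks. The mechanism differs: here protein is probably made faster than its chromophore. At 0.02%, expect about four empty chains per loaded one, so that many antibodies would receive dark labels.

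Occupancy in smURFP depends on expression level and is not fixed at one chromophore per dimer. Choose 0.002%, which should load close to nine chains in ten. Confirm this by denaturing intact-protein LC-MS, dividing the intensity of the loaded form, 583 Da heavier, by the sum of both forms. Unlike the wasted polymer sites, the remaining vacancies can readily be filled. Shake 40 µM protein with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C, then repurify and remeasure before coupling.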